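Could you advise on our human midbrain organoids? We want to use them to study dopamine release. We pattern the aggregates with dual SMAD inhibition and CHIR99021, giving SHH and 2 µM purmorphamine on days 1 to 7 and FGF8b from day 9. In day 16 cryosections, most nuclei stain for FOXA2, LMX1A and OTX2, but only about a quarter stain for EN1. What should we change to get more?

Try keeping purmorphamine through day 16. FOXA2 spreads before midbrain identity is complete, so stopping on day 7 can leave EN1 low while your other three counts look excellent.

Split at least three independent batches between current and continuous exposure, changing nothing else. Section everything on day 16 and count EN1/LMX1A double-positive cells among all nuclei. Adopt whichever schedule consistently scores higher while preserving FOXA2 and OTX2, which may stay flat even if EN1 climbs substantially. Evidence for extension is limited and may not transfer to organoids, so let those counts decide.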